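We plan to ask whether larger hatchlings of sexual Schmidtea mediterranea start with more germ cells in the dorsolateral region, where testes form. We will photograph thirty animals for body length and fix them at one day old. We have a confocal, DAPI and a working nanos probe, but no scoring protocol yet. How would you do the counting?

Naming cells from one transcript is risky when a second population in the scored area also expresses it, because both end up in the total. That happens beside the brain in these hatchlings. About 60% of nanos-positive cells there lack piwi-1 and are probably somatic, so female counts need both probes to avoid a roughly 2.5-fold excess.

You are scoring the dorsolateral region, though. In this strain at one day old, essentially every nanos-positive cell there also expresses piwi-1, so requiring both would select the same cells.

Use your nanos probe with DAPI. Collect stacks through the dorsolateral region on both sides, count each nucleus surrounded by signal once, and plot each animal's total against its length.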